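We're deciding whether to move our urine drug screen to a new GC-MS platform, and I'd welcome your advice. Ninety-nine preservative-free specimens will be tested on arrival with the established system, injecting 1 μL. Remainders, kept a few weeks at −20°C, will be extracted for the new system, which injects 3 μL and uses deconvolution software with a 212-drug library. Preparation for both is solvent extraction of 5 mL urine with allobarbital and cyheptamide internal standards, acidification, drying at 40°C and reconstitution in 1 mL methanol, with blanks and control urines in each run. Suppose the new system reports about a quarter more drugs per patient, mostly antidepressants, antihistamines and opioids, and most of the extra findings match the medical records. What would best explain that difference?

The new system has two real advantages. The extracts are equally concentrated, so injecting 3 μL puts roughly three times as much drug on the column, assuming similar inlet settings. That lifts weak peaks above the detection limit. Deconvolution also separates a drug's spectrum from those of co-eluting urine components, allowing a library match where the raw spectrum would be too mixed to identify. Antidepressants, antihistamines and opioids often occur as modest peaks in crowded chromatograms, so they are likely to benefit. Agreement with the medical records argues that most of the extra findings are real.

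Could freezing and re-extracting the specimens have created the difference? Storage would have to increase the amount of extractable drug, most plausibly by releasing it from glucuronides. Bacteria can do this in unpreserved urine left warm, but at −20°C their growth stops and hydrolysis is very slow. These drug classes are generally stable for a few weeks when frozen, and any degradation or adsorption would count against the new system. A second extraction adds some variation in recovery, but with the same procedure, borderline findings should be lost about as often as gained. That would not produce a net increase of a quarter across 99 specimens, and a large shift in recovery would show in the internal standards and control urines.

The best explanation is that the new system detects drugs that the established one misses, through its larger injection and better identification of weak or overlapping peaks. The comparison does not tell you how much each contributes, but you would be adopting them together, and this result would support making the move.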